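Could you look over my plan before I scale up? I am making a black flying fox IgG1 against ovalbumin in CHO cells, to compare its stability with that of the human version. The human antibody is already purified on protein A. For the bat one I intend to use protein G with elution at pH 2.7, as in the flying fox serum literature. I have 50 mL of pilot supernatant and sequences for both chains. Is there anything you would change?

Yes, I would put the pilot over protein A. Your reading concerns polyclonal serum, and what matters is the subclass you cloned and its Fc contact residues. Recombinant black flying fox IgG1 is recoverable on A as well as G. Other subclasses might account for the serum preference, though that has not been tested. Using A also spares the bat antibody a harsher elution that could confound your stability comparison.

Filter the supernatant and apply it without exceeding capacity. Rinse in 25 mM Tris, 25 mM NaCl, pH 7.4, then collect in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise immediately and dialyse against PBS.

Nobody should promise you identical recovery from the two resins, so blot the feed, flow-through and product for heavy chain before scaling up. Return to G only if a sizeable share of assembled antibody goes uncaptured. Finally, check for the 50 and 25 kDa chains, compare size-exclusion profiles with your human antibody, and verify ovalbumin binding with a secondary validated on the bat construct.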